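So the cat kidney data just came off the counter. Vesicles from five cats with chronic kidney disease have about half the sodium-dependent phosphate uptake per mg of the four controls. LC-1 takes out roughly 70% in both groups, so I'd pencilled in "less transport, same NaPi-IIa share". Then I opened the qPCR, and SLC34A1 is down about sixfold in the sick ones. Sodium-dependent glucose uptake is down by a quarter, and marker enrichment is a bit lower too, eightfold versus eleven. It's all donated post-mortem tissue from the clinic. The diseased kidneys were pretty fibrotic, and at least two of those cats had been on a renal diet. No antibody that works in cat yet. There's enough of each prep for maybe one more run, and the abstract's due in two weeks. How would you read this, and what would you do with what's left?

I'd read this as less phosphate transport, partly from poorer preps, and drop "same NaPi-IIa share". Normalising to glucose uptake or enrichment leaves a deficit of about a third.

LC-1 blocks human NaPi-IIb and IIc as well as IIa, so your 70% is probably total SLC34 activity. The IIa share could fall while inhibition stays constant. The qPCR needn't mean it has, though: fibrosis dilutes proximal tubule RNA, vesicles select for surviving brush border, and message often tracks this protein poorly. A renal diet could also raise the protein.

Spend the last run on vehicle, LC-1, the IIa-selective BAY-767, and both together, at plateau concentrations (neither dissolves above 100 µM). Use triplicates, matched DMSO and sodium-free blanks, keeping cats separate, and drop the combination if material is short. What BAY-767 removes estimates IIa, the extra that LC-1 removes estimates IIb/c, and the remainder is non-SLC34. That split is provisional until both are checked on expressed cat transporters. First, reserve 10 to 20 µg per prep for targeted mass spectrometry, which needs no antibody.

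Meanwhile, run SLC34A2, SLC34A3, SLC20A2 and a proximal marker such as LRP2 on your cDNA, check RNA integrity and post-mortem delay, and flag the renal diet cats on your plots.

For the abstract, you can already say: "Sodium-dependent phosphate uptake was approximately halved, alongside smaller reductions in glucose uptake and membrane enrichment, with a similar LC-1-sensitive fraction."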